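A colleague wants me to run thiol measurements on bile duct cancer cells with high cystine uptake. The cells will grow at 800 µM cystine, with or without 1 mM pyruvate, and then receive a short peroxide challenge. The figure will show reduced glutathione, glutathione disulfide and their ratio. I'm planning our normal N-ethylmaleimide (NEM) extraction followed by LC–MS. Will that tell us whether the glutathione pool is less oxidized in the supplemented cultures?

These cells and media remind me of a difficulty with cysteine. Pyruvate binds it in an adduct that NEM extraction depletes, so Cys–NEM reports chemically available cysteine and may hide a fall in the free form. If the figure depended on free cysteine, I'd need parallel wells extracted without NEM.

But the figure is about glutathione and its disulfide. The adduct is made from cysteine itself, and neither of my analytes is read from the Cys–NEM peak. NEM extraction remains right for both. It also deals with the real handling danger here, which is reduced glutathione oxidizing after harvest and inflating the disulfide.

My procedure will be the ordinary one.

1. I'll seed replicate wells for both media, with and without peroxide, plus spare wells for cell volume. The unchallenged wells give each medium its own baseline.
2. I'll make fresh 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7, and chill it.
3. I'll stagger the challenge so that every well gets the same exposure time.
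4. At harvest I'll remove the medium, rinse briefly, and add the solvent immediately, because delay gives the thiol time to oxidize.
5. I'll scrape the wells, collect the extracts, and spin out the debris, handling all groups alike.
6. I'll measure NEM-derivatized glutathione and glutathione disulfide by LC–MS, in mixed order, confirming each by retention time and MS/MS.
7. I'll calibrate each against its own standard, since their responses differ, then normalize to cell volume and calculate the ratio.

There is no reason to add a plain methanol set for this question. If the ratio of reduced glutathione to disulfide is higher in the supplemented cultures after the challenge, I'll conclude that their pool is less oxidized. I'm going ahead with NEM as planned.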